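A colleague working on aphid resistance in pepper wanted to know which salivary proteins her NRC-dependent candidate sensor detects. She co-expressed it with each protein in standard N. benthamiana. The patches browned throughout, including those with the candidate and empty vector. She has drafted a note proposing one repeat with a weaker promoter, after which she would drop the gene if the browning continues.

Turning expression down and discarding whatever still kills is routine, but it never tests the helper. A perfectly good pepper sensor may activate N. benthamiana NRCs spontaneously, even from a modest promoter.

She should put the candidate alone into nrc2/3/4 leaves beside wild type. If only the knockout stays healthy, she should continue in that background, since pepper helpers added to wild type would not remove the resident ones.

Her next task is to express pepper NRCs under 35S, each with and without the candidate. She needs one that causes no browning in either case but does support a known compatible sensor and effector. This remedy rests on very few sensors, and a pepper helper could also misfire, so these checks are essential.

She can then repeat the screen in the knockout with candidate, vetted helper and one salivary protein per patch, beginning at OD600 0.2 and scoring on day three. Candidate plus helper is the negative control, and the known pair plus helper is the positive. Hits should vanish with an unrelated sensor. Aphid resistance itself needs testing in stable transformants.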